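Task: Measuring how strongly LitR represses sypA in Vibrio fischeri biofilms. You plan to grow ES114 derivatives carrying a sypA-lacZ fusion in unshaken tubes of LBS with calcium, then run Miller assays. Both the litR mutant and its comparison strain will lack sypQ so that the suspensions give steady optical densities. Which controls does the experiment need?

The measured effect of LitR depends on whether sypQ is present. Under these conditions, losing LitR roughly doubles sypA reporter activity in a sypQ deletion but adds very little with the locus intact. Sharing the deletion between strains does not make it cancel.

Controls: Grow wild type, ΔlitR, ΔsypQ and the double mutant alongside a promoterless control. Assay your normal aliquot from each tube. Then lyse everything left, including the pellicle and wall growth, confirm lysis under a microscope, and measure activity per unit protein. This harvest is the first thing to try against sampling bias, though it has not been validated for this system.

Interpretation: Divide activity without LitR by activity with LitR in each background. A mismatch found only in aliquots suggests measurement bias. Surviving clumps or signals barely above the control make the check inconclusive, so improve the assay and repeat it.

Action: If the whole-culture ratios match, keep the nonclumping pair. If they differ, report the intact pair's whole-culture ratio for normal biofilms.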